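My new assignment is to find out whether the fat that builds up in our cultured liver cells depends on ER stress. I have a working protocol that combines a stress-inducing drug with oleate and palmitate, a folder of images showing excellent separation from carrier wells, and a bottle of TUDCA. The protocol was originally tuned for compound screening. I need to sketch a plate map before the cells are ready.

What is that excellent separation made of? Tuning for screening probably pushed palmitate up, so half or more of the signal might appear without the drug. At such loads TUDCA can seem inert, even in healthy-looking cells that it would rescue with less fat. Simply adding it to the protocol won't answer my question.

I therefore need palmitate at 0, 50, 100 and 200 µM. I'll leave 25 µM oleate throughout, since stress alone gives little lipid. Each level gets four conditions: fat alone (F), fat plus stressor (S), both after 500 µM TUDCA (R), and fat plus TUDCA.

First I'll calculate (S − F)/S to see how much signal belongs to the stressor. Then (S − R)/(S − F) tells me how much of that TUDCA prevents, provided the denominator is well above noise. My deciding condition will be the lowest load with a clear gap, repeated on fresh cultures. The cutoff isn't well established across cell lines.

I'll also count nuclei and check CHOP and spliced XBP1 around 4 hours. Unless TUDCA lowers those markers, unchanged lipid tells me little.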